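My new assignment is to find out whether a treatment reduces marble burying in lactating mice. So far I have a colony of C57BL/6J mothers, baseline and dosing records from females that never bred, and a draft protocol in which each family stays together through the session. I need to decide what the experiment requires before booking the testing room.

A quick run could wrongly label the treatment useless, because even untreated mothers bury only about one of 20 marbles around their pups, whichever cage I use. I will test each mother alone after 30 minutes of acclimation, with her litter warm and out of earshot. My old records cannot set the baseline or dose, since repeated low-dose citalopram, for instance, can suppress separated mothers' burying without affecting never-bred females. This rests on little evidence, so I will first compare untreated mothers with and without pups to confirm there is room for a decrease.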